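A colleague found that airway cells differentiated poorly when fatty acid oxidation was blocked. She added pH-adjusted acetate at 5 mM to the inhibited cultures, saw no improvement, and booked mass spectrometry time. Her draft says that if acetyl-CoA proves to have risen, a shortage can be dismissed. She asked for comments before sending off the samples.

The measurement cannot justify that sentence. This much acetate, like citrate, can prevent differentiation even while supplying acetyl-CoA, conceivably by feeding back on fat oxidation. She should postpone the booking, score differentiation with only acetate added, and titrate downward if it does harm.

She also needs an independent test that leaves oxidation running and blocks cytosolic acetyl-CoA supply at SLC25A1 or ATP citrate lyase. Fewer ciliated cells in healthy cultures would fit a shortage. Reports conflict, so she should demonstrate depletion in her own cells and try BMS-303141 or knockdown before concluding that nothing happens.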